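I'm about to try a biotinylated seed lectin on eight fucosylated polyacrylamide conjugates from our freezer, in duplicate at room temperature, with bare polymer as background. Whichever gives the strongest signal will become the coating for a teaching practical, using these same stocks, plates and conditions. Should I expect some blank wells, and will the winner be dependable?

Blanks are likely, and a panel with only one mode of display makes them ambiguous. A molecule taken out of its natural surroundings can lose what a partner needs in order to bind. Thus a glycan can look negative on polyacrylamide yet bind on albumin, possibly because it is easier to reach there.

That may happen on your plate, but it only misleads someone who draws conclusions about the glycan itself. You are choosing among eight products, tested exactly as the students will use them. One that fails here would fail in class, whatever its sugar could do elsewhere. Coat at about 10 µg/ml, subtract the bare polymer's signal, and take the strongest reproducible binder.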